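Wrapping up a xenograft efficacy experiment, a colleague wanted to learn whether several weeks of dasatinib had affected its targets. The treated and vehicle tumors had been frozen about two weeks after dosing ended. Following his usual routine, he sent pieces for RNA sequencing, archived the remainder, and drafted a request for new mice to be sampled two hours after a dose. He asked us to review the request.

Analyze the archive first. Your request assumes that signaling rebounds once dasatinib clears, yet prolonged dosing can leave Src family kinases, their substrates and other targets less phosphorylated for one to three weeks, even in regrowing tumors. RNA sequencing may miss this entirely. Quantify enriched phosphotyrosine peptides, correct loading against the immunoprecipitation supernatant, and calculate log2(treated / mean vehicle) within each model. Expect those sites to be lower together. The duration is poorly mapped, so let your own ratios determine whether new animals and timed harvests are needed.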